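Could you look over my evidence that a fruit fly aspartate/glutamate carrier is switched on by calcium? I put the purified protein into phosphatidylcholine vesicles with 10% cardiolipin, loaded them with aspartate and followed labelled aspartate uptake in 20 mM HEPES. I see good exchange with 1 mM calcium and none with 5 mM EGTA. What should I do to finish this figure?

Your EGTA also deprives cardiolipin of counter-charges. At low salt this can stop uptake, probably by destabilising vesicles, so calcium could be rescuing the membrane.

Make fresh vesicles with 5 mM EGTA and about 3 mM MgCl₂, and keep magnesium in every wash. Repeat the comparison at matched pH with about 1.5 mM free Mg²⁺ in both conditions. Include the carrier with its calcium-sensing domain deleted. If that construct is stimulated similarly, the sensor is not responsible. If magnesium removes the wild type's response, your figure does not show regulation.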